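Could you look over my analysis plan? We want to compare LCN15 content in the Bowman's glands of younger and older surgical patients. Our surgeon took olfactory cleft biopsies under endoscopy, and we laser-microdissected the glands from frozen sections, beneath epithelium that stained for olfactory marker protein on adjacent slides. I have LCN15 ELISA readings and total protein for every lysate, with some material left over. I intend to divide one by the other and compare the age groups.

Readings like yours arise by dissolving a selected piece of tissue, so the ratio describes whatever was captured. When surface mucus is collected with a cleft sponge, the source is uncertain. Olfactory mucosa is patchy, and respiratory secretions probably supply much of the protein, which is why a small head-down lavage is the better default for secreted LCN15. You cut out identified glands beneath confirmed olfactory epithelium, so your source is established. Go ahead as planned.

1. Use leftover lysate to confirm that readings scale with dilution and that the buffer is compatible with both assays.
2. Correct each reading for its assay dilution.
3. Divide LCN15 in ng/mL by total protein in µg/mL to get ng per µg of protein.
4. Average replicates so that each patient contributes one value.
5. Plot the individual values, and estimate the difference between age groups with a confidence interval. Use a log scale if the ratios are strongly skewed.

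Report the outcome as LCN15 content per unit of gland tissue protein. You need no further collection to answer this question.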